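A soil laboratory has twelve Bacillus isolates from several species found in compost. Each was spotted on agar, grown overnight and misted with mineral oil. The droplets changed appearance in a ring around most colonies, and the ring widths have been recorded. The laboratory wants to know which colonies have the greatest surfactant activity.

Consider how a ring forms. Surfactant must be secreted, cross the agar and arrive in sufficient quantity to alter the droplets. Width therefore reflects both activity and mobility. Different species may make different molecules, so a potent but poorly soluble product can give a narrow ring on every replicate.

It follows that we need a second measurement that requires no travel. Grow parallel, unsprayed colonies for the same time, scrape each into 500 µL of sterile water and vortex for 10 seconds. Place 20 µL on flat Parafilm and measure its diameter after one minute. Surfactant flattens the drop, so wider means more active.

Subtracting the diameter of a water drop removes the baseline, and 1% SDS supplies a convenient scale:

Relative spreading = (sample − water) / (SDS − water).

Rank by drops for activity recoverable from the colony, and by rings for reach. How often these rankings diverge is unknown, so measure every isolate both ways, using at least three independent cultures. Neither value is a concentration, and water may extract very hydrophobic compounds incompletely.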